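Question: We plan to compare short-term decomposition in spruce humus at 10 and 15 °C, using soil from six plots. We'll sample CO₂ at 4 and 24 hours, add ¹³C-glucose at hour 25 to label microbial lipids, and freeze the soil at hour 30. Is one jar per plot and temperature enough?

Best answer: Combining sugar with a respiration readout can be troublesome, because an addition that changes signal production can distort the apparent process. Glucose can lower native CO₂ output while gross nitrogen mineralisation rises, probably by becoming the microbes' preferred fuel. Such experiments need extra jars for ¹⁵N pool dilution.

However, the sugar must be present while the CO₂ is being produced. Yours arrives an hour after the final gas sample, so it cannot affect that comparison.

Your twelve jars cover the design. Match their moisture, calculate CO₂ production per gram of dry soil, and compare temperatures within plots, treating the six plots as your replicates. Then label and freeze on schedule.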